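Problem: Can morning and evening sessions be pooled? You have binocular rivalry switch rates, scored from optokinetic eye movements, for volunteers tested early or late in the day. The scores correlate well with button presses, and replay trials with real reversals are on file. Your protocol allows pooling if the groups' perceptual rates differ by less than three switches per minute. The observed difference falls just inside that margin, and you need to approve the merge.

Diagnosis: The true difference may lie outside your margin. Eye-based scoring tends to raise low rates and lower high ones, even when correlations approach 0.9, so groups can falsely appear equivalent.

Remedy: Regress scored rates on reported rates, including slow and fast switchers from both groups. The slope h estimates the share of switches caught, and the intercept f estimates false detections per minute. Confirm the slope with replay, since button errors also reduce it.

If both groups share these errors, divide their difference by h. For illustration, with h = 0.6, a scored gap of 2.4 means a true gap of 4, which fails your criterion. If evening drowsiness changes blinks, tracking loss or the coefficients, correct each group with its own (rate − f)/h, because the bias could run either way.

Bootstrap volunteers through both the fit and the comparison. Pool only if the corrected interval lies within the margin, and document both estimates.

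Cautions: Less smoothing may not help, so first check whether misses actually concentrate among brief percepts. This error model has had little testing, so verify it on unused trials.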